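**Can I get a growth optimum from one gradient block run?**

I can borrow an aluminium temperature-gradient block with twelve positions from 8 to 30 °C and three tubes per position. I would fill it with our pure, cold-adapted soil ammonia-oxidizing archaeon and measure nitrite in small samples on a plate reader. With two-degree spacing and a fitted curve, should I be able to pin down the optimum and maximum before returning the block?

Ask for a longer loan. Close spacing gives a precise curve of first-batch activity, but its peak can lie about 3 °C above the sustainable optimum. A cold-adapted soil archaeon can produce nitrite fastest at a temperature where it subsequently slows at each transfer. A few degrees higher, it can almost stop after one transfer, so the fitted maximum is unsafe too. That behaviour is established for one strain in one liquid medium, and it is reason to regard your first curve as provisional.

Use the first run to locate the peak, taking rates from the linear part of log nitrite against time. Then subculture the tubes at the peak and the next warmer positions, returning each to its own slot. Start with 20% v/v transfers at 600–700 μM nitrite. Three passages in total is a sensible opening commitment, though not a proven threshold.

Plot rate against passage for each position and drop those that keep declining. If the peak itself drops out, work down the block. Report the temperature of the fastest position that holds its rate.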